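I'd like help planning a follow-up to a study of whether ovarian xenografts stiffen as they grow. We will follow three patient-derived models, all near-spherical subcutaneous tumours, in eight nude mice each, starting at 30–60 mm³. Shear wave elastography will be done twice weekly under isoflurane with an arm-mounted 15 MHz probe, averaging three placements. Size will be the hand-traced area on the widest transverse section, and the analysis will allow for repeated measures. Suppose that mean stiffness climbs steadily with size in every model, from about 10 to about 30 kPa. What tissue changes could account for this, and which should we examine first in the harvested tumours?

A single traced section could misrepresent size if the tumours flattened or elongated as they grew. Yours are near-spherical, so volume scales approximately as area to the power 1.5, and the widest section will rank them well. Tracing error adds some scatter but would not create a steady threefold rise in all three models. The trend therefore deserves a biological explanation.

The strongest candidate is stromal remodelling. Growing xenografts recruit mouse fibroblasts, which can become contractile myofibroblasts and deposit collagen. More collagen, thicker and better aligned fibres, and lysyl oxidase cross-linking all raise shear stiffness. Denser cell packing and growth-induced solid stress can contribute by putting that matrix under tension. Raised interstitial fluid pressure may do likewise, although fixed sections cannot measure it. Liquefying necrosis usually softens tissue, so it is a poor explanation for the rise.

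To connect any of these changes with stiffening, harvest tumours across a range of sizes, cut them in the imaging plane, and compare each with its final stiffness reading within its model. Freeze a portion for later cross-link analysis.

Examine collagen and myofibroblasts first. Quantify collagen area and fibre organisation with picrosirius red, including polarised light, and stain adjacent sections for α-smooth muscle actin, excluding vessel walls. Add H&E for cellularity and necrosis, and move on to cross-linking if collagen quantity does not track stiffness.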